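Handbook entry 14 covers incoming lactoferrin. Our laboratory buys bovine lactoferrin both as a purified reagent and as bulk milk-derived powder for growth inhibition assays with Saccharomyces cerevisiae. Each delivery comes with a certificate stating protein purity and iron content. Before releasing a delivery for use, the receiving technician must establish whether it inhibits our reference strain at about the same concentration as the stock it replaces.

1. Examine both stocks by SDS-PAGE at 2 and 100 μg per lane, because overloading exposes fragments. Intact material can be roughly 16-fold weaker than fragment-rich powder despite matching certificates.
2. Assay untreated, iron-depleted and iron-loaded portions of each together, after remeasuring protein and iron. Loading can abolish activity, yet depletion need not rescue a weak stock.
3. Compare the depleted portions, because a remaining gap beyond twofold points to the source.
4. Test size fractions before crediting fragments, because the evidence for their role is limited and correlational.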